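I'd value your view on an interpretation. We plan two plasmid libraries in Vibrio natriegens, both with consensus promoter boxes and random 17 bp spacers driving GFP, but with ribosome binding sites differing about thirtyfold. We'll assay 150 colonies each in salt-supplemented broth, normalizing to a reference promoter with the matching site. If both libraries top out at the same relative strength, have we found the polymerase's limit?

Both estimates depend on the same recovery step, so their agreement says little about what that step excludes. When some members of a mixture are consistently missed, the others fill the picture and nothing looks absent. In malaria-infected tissue, species-specific probes can overlook parasites, possibly because their RNA is folded, and the gap emerges when a genus-wide probe supplies an independent total.

Your colonies correspond to the stained parasites, and you have no total. If intense transcription prevents growth, both libraries would lose their best promoters, and you would credit the polymerase with a lower limit set by survival.

In E. coli, near-optimal libraries can lose most variants before colonies appear, and weaker translation need not restore them, probably because transcription or the RNA does the damage. The survivors have a false ceiling and are enriched for dampening motifs. I can only suspect this in your host, so add a suboptimal-spacer library and a promoterless one. Match DNA and competent cells, replicate the assemblies, and compare colony yields. Then compare motif frequencies in several dozen clones per library. If either comparison indicates selection, report your shared ceiling as a lower bound on the true maximum.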